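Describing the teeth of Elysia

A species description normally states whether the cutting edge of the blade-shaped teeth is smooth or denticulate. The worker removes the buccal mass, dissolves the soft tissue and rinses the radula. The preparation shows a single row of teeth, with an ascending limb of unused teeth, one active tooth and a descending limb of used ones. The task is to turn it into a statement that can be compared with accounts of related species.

A quick verdict of "smooth" from the active tooth may misdescribe an animal that makes denticles. Both edge types can share one radula, and denticles may appear on old teeth that are easily dismissed as worn. Light microscopy adds to the error by missing fine denticles.

Mount the radula sideways, photograph it whole and number the teeth outward from the active one. Above all, examine every accessible, fully formed edge in both limbs by scanning electron microscopy, right to the end of the descending limb. List each tooth by position as denticulate, smooth or unscorable, noting damage. Tilt apparently smooth edges to confirm them, and treat obscured or broken ones as unscorable.

For each limb of each animal, give the denticulate count over the scorable count. Write "smooth" only when neither limb shows denticles, adding your coverage and resolution. When both states occur, say so and figure both with their positions.

The frequency and cause of such mixtures remain unknown, so compare several adults. A character that varies within an individual cannot alone distinguish species.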